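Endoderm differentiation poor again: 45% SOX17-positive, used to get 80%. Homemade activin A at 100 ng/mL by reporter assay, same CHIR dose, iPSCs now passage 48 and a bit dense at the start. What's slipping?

Starting density is my best bet. Crowded iPSCs respond less evenly to activin and CHIR, which can easily account for a drop this size. I'd work through the causes in this order:

1. Return to the density that gave 80%, seeding by count. If that wasn't recorded, try 0.5, 1 and 2 × 10^5 cells per cm², with ROCK inhibitor overnight, and start 24 hours later.
2. The line may have drifted by passage 48. Thaw an earlier vial, give it two passages to recover, and test the current cells for 20q11.21 gain by qPCR or SNP array, since karyotyping usually misses it.
3. The activin may be weaker than it reads, because SMAD reporters also detect contaminating TGF-beta from mammalian expression. Check that follistatin abolishes its signal, and use a fresh aliquot.
4. The CHIR stock or supplements may have changed. Try fresh CHIR at 2, 3 and 4 µM for the first 24 hours, and keep insulin low because it opposes endoderm formation.

The quickest test is one plate with three densities, comparing homemade and commercial activin at 100 ng/mL, read for SOX17 on day 3. If nothing rescues it, move to the earlier cells. Stain a spare well for brachyury at 24 hours too: weak staining points to CHIR or the starting cells, while good staining followed by poor SOX17 points to activin.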